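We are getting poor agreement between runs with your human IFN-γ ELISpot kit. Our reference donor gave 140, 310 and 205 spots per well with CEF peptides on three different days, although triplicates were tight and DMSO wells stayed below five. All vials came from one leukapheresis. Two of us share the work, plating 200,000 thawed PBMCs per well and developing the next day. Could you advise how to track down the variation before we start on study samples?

The likeliest source is thawing and counting. Tight triplicates and clean DMSO wells suggest consistent pipetting, but a miscount or poor thaw shifts every well together. Next I would suspect differences in resting, incubation or development time, followed by repeatedly thawed CEF stock.

First, compare the three runs by operator, viability, recovery and timings, and reread the plates with identical settings. Then have each person thaw and count a vial on the same day, count each other's suspension, and plate both suspensions on one plate using their own counts. Differences that follow the suspension point to the thaw or vial, while those following the person plating point to counting or dilution. If everything agrees, compare fresh and current CEF, then develop duplicate plates separately.

For the study, thaw quickly into warm medium, rest the cells overnight for a fixed period, and count viable cells after resting, aiming for at least 80% viability. Use single-use CEF aliquots, a fixed incubation of 18 to 20 hours, and timed development with room-temperature substrate.

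Before starting, run the reference on at least three more days, aiming for a between-run CV below about 20 to 25%, compared with your current 39%. Keep it on every plate, and test all of a participant's visits together so that remaining variation has less effect on comparisons.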